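It is easy to blame failed gene editing when no budding yeast survive the tagging of an already weakened, essential kinase. In fact the tag itself is lethal, probably because it removes the little activity that the cells had to spare.

It is equally easy to call the ring-forming enzyme ProcM inactive when it leaves a peptide unchanged. The peptide's FLAG tag can be responsible, possibly through its charge. Both errors credit something else with a tag's effect.

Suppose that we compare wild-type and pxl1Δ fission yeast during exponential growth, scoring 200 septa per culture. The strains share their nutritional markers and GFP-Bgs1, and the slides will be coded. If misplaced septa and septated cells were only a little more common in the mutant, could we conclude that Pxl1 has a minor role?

As with the kinase, a tag and a mutation meet in one cell, and as with the peptide, only one tagged version is examined. The outcome belongs to that combination. Here the hidden influence is beneficial, which the other cases could not foretell: GFP-Bgs1 partly suppresses ring sliding and septation defects in pxl1Δ. Mildness would be credited to Pxl1's unimportance when some of it comes from the fusion.

We could conclude only that Pxl1 contributes, naming the background and calling the effect a probable underestimate. To size it, stain tagged and untagged pairs with Calcofluor and take the effect from the untagged pair. Subtract that from the tagged pair's difference in defect frequency, with a confidence interval. A negative value indicates suppression.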